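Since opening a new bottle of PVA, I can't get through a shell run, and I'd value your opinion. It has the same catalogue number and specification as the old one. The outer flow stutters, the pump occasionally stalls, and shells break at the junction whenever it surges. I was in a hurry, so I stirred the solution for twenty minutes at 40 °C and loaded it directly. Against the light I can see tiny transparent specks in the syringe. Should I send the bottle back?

Keep the bottle for now, because the PVA almost certainly hasn't dissolved. Twenty minutes at 40 °C leaves swollen, transparent grains, which lodge in the narrow gaps until pressure forces them through. That accounts for the specks, the stalls and the surges.

Make a fresh batch by sprinkling the powder into stirred, room temperature water and letting it swell for half an hour. Heat it, loosely capped, in a water bath with stirring for two to three hours, at 80 to 85 °C for an 87 to 89% hydrolysed grade or 90 to 95 °C for a fully hydrolysed one. Continue until no specks show against the light. Cool it, replace the evaporated water by weight, and pass it through a 5 µm filter. Standing overnight will clear the bubbles. Remake the inner phase too if it came from the same hurried stock.

Clean the rig before reloading, or leftover gel will make a good batch look bad. Use a new syringe, replace or flush the tubing, and rinse the device with warm water, backwards where possible so that lumps move away from the constriction. Then run the outer phase alone for ten minutes at your usual rate. If it stutters, disconnect the device. Steady flow then points to a remaining blockage, while continued stuttering suggests trapped air, a sticking plunger or the pump drive.

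For a quick confirmation, heat a little of the suspect solution for an hour and see whether the specks disappear. You can rescue the rest that way, but don't simply filter it as it is, since removing undissolved polymer lowers the concentration.

I'd only contact the supplier if specks survive several hours at full temperature, or the solution keeps blocking filters. Lots do vary within a specification, so in that case prepare any remaining old powder alongside it, and send them both lot numbers when you ask for a replacement.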